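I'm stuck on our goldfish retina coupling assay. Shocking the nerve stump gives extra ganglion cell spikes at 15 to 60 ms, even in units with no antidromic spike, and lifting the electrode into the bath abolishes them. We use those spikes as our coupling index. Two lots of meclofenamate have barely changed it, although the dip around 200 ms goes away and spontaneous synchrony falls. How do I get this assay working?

Your index probably isn't measuring coupling. Reduced synchrony and the lost dip suggest the meclofenamate works. The shock may briefly raise the cells' intrinsic excitability, which neither missing antidromic spikes nor your bath control excludes. That mechanism is uncertain, and 15 to 60 ms also fits chemical transmission, perhaps from centrifugal fibers, which goldfish have, or ganglion cell collaterals.

Try reversible block with low calcium and high magnesium, confirming that antidromic spikes persist. If the extra spikes vanish, test 20 µM CNQX plus 50 µM D-AP5, watching baseline firing because reduced excitability can mimic block. If they survive low calcium, consider intrinsic excitability, resistant junctions or potassium accumulation.

For a coupling index, use the narrow peak in spontaneous cross-correlograms, corrected for firing rate and validated by Neurobiotin spread or paired recordings. The 200 ms dip, probably inhibition from coupled amacrine cells, is another candidate, but needs the same validation because meclofenamate has other actions. Keep scoring the extra spikes separately, since they may be a finding themselves.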